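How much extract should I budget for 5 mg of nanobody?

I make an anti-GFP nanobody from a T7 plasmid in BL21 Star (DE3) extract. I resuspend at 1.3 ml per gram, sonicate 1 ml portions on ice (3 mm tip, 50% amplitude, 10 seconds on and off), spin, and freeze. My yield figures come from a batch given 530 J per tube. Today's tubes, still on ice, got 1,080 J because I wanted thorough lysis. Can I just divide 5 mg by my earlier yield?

**Best answer**

You would probably run short. Your earlier batch was near the optimum for that setup, about 540 J/ml. Today's received double, which lowers activity and changes the processing it needs. People often say that BL21 Star needs no run-off incubation for T7 expression, but that advice assumes optimal lysis. After a dose like yours, run-off helps recover yield.

Bring the lysate to 3 mM DTT and spin for 10 minutes at 12,000 × g and 4°C. Freeze a little supernatant as a control. Hold the rest at 37°C for an hour, spin it the same way, and flash-freeze the cleared liquid in aliquots.

Then express your nanobody in both versions, in triplicate, for 20 hours at 30°C. Don't substitute a reporter, since different proteins can favor different extracts. Divide 5 mg by the treated extract's soluble yield in mg/ml to get the reaction volume, and multiply by the fraction of the reaction that is extract.

The pilot matters because evidence for this rescue is limited and recovery may be partial. Next time, stopping near 540 J/ml and freezing directly will probably serve you best.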